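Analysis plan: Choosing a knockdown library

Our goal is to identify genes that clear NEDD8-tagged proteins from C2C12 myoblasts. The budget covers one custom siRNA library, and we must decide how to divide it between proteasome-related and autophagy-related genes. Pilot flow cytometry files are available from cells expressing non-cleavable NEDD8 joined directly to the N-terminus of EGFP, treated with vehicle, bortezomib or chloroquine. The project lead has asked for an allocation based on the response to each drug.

The allocation will not be based on the pilot files. A direct NEDD8-EGFP fusion emits very little light in mammalian cells, and its residual signal may come largely from traces of cleaved GFP. Chloroquine could therefore stabilize the protein without raising fluorescence, leading us to exclude autophagy genes wrongly. The screen itself would miss hits for the same reason.

Reporter. We will first rebuild the fusion with an eight-residue spacer, which is expected to restore fluorescence and retain rapid degradation. Two candidates will be compared, because support for this remedy is limited to a single spacer and cell line. A lysine will not disqualify either candidate.

Integrity. Precursor glycines 76 through 78 will be replaced by alanine. GFP blots of inhibited and untreated cells will distinguish the fusion, near 36 kDa, from free GFP, near 28 kDa. Intactness alone will not qualify a reporter.

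Main acceptance test. Myoblasts will receive 10 µM MLN7243 for two to three hours to inhibit ubiquitin E1 and force accumulation. Matched samples will provide mean fluorescence, F, and band intensity within the linear range, B.

Brightness = (F treated − F untreated) / (B treated − B untreated).

An established fluorescent, destabilized GFP will be measured identically and loaded on the same blot. A severalfold shortfall against this reference will require a new spacer or a smaller screen read by blotting.

Turnover. A cycloheximide chase, read by blot, must show that the chosen fusion remains short-lived. The direct fusion's half-life of around thirty minutes provides the scale.

Decision. We will repeat the bortezomib and chloroquine treatments with the accepted reporter, expecting only about a doubling or tripling of protein from either. Every negative flow result will be checked by blot, particularly for chloroquine, because a fluorescence response to E1 inhibition does not guarantee one to autophagy inhibition. Each pathway whose inhibition reproducibly raises the intact fusion will receive a share of the library.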